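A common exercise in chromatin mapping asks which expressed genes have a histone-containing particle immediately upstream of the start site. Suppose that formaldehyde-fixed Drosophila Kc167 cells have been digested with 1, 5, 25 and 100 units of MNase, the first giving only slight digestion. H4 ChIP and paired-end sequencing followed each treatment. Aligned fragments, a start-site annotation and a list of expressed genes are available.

It is tempting to search for a nucleosome-sized peak present at 1 unit and absent at 100. Yet a fragile nucleosome is cleaved internally even at 1 unit, and its scarce remnants disappear beneath intact particles in an unfiltered profile. Roughly a quarter of expressed fly promoters could be misread this way.

Build the primary profile from the 1-unit fragments shorter than 140 bp, expressed per million fragments of that class. Scale the short and 140–200 bp classes of every digest independently in the same manner.

Accept peaks in the primary profile that contain five or more fragments and either avoid ordinary nucleosomes or show a fourfold or greater excess of normalized short over mononucleosomal signal at 1 unit. For each, fit log2(short signal + pseudocount) against log2(units), taking the median of sample medians as the pseudocount. After LOESS correction for GC content, strongly negative slopes within 200 bp upstream of a start site identify promoters with fragile particles.

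The H4 pull-down is essential, since other bound proteins would otherwise dominate short promoter fragments.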